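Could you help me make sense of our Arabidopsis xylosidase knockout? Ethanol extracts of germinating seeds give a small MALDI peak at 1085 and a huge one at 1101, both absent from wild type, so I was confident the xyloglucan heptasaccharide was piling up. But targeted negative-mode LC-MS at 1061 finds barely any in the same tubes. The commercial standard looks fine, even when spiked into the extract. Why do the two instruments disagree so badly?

Both instruments may be right: 1101 is probably mostly the oxidized heptasaccharide, which can accumulate in germinating seeds lacking xylosidase and which your targeted method misses. The unmodified sodium adduct is 1085, and 1101 fits the potassium adduct, but also the sodium adduct of a molecule with one extra oxygen. A potassium adduct would still give 1061 by LC-MS, and your successful spike argues against suppression.

Rerun the extract in negative full scan, look for 1077.336, which is 15.995 above 1061.341, and fragment it alongside the standard. The standard should lose 120 by cross-ring cleavage, while a loss of 136 (1077 to 941) puts the extra oxygen on the reducing-end glucose. Extend the gradient, since the product may be an aldonic acid and elute quite differently. Also spike maltoheptaose into the MALDI spot. If it gives mainly 1175 while 1101 stays huge, potassium is unlikely. A companion at 1123 would support an acid, but routine MALDI-TOF can't resolve 1101.31 for potassium from 1101.33 for oxidation.

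If 1077 is absent and maltoheptaose gives mainly 1191, it is probably potassium after all, with MALDI making a small amount look impressive. In that case, quantify by standard addition near the endogenous level.

Your biological idea could still hold, with the fragment accumulating and then being oxidized, though the cause and role of that oxidation are unknown. Before claiming it happens in the seed, add standard to wild-type tissue before extraction to check that your workup doesn't create it. Integrate the two forms separately, since they may ionize differently and molar proportions need standards for both.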